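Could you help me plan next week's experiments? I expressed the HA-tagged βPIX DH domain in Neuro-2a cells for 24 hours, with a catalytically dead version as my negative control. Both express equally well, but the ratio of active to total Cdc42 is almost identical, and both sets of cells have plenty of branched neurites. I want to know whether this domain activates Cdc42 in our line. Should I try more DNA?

Add a tag-only control before changing the dose, because both fragments may be activating Cdc42. Myosin II restrains endogenous GEFs through their DH domains, and even your dead fragment could compete them off it.

Repeat the pull-down with all three constructs, matching serum exposure and harvest time. Divide each active/total ratio by the tag-only ratio, for both Cdc42 and Rac1. If the fragments give similar increases, your present comparison has been cancelling a real, probably noncatalytic, effect.

Next, precipitate native βPIX with an antibody against a region outside the DH domain. Look for less myosin IIB per unit of βPIX. Include cells given 50 µM blebbistatin for 30–60 minutes as an independent way to release GEFs.

If binding falls, ask whether it still falls with dominant negative PAK1, since Cdc42 signaling can itself separate the complex. Then see whether GEF knockdown, possibly of several together, blunts activation.

Labs have had mixed results with this, so let those controls decide whether it applies to your line.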